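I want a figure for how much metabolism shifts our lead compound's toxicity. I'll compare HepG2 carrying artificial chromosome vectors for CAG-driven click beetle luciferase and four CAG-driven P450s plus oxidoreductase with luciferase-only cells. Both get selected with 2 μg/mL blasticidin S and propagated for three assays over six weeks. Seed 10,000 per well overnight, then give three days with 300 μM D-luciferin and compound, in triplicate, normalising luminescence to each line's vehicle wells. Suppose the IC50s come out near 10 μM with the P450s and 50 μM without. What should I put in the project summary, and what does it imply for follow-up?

Your light signal depends on cell number, luciferase content, ATP and luciferin access, so it reports loss of viable cells, growth arrest and metabolic injury together. Normalising each line to its own vehicle removes baseline brightness differences. If metabolism made no difference, you would expect roughly overlapping curves.

Loss or silencing of the introduced genes over six weeks could make the result depend on culture age. However, artificial chromosomes are designed for stable maintenance, CAG is a robust promoter, and you are selecting both lines. Losing some luciferase would largely normalise out, while losing P450s would move the 10 μM value towards 50 μM. Drift would therefore tend to shrink your gap, and substantial drift is unlikely here. It would show as a rising P450-line IC50 across the three assays.

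The lines could also differ in sensitivity for reasons unrelated to metabolism, or a metabolite could inhibit luciferase without harming the cells. Modest differences between related lines are common, but fivefold is a lot to explain that way if their growth is similar. A metabolite that selectively dims the reporter is possible, but nothing here favours it over ordinary bioactivation.

For the summary, I would write: "Expression of four P450s plus oxidoreductase increased the compound's apparent cytotoxic potency about fivefold in HepG2 cells (three-day luminescence IC50 approximately 10 versus 50 μM), consistent with metabolic bioactivation." That figure belongs to this model, since enzyme levels and conjugation capacity differ in human liver. Treat it as a real liability to follow up. Check that a P450 inhibitor such as 1-aminobenzotriazole moves the IC50 back towards 50 μM, ideally with a cell count alongside, then identify the responsible isoform and metabolite. Primary hepatocytes and a comparison with expected unbound exposure will tell you how much it matters for the lead.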